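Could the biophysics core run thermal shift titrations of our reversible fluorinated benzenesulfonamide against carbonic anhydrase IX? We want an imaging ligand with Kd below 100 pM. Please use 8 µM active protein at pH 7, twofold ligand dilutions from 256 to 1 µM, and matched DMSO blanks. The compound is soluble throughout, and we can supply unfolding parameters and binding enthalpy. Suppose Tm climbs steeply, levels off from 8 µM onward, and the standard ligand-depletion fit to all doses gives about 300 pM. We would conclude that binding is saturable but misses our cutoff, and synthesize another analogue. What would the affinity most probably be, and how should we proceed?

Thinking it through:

With 8 µM protein, a steep rise up to 8 µM ligand is expected for either 300 pM or 3 pM binding, so the bend mainly reports stoichiometry. The plateau is the surprising part. At equilibrium, excess reversible ligand keeps favoring the folded state, and Tm should continue rising by very roughly a degree per doubling. A flat response out to 256 µM contradicts the model that produced the 300 pM estimate.

Precipitation could cap the free concentration, but the compound is soluble, and the blanks account for DMSO. Covalent attachment would give this shape, but the ligand is reversible. Binding to unfolded protein could flatten the curve, although it would have to be appreciable at low micromolar concentrations after the zinc site has been destroyed, which seems unlikely.

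Slow dissociation fits better. With an association rate of 100,000 to a million per molar per second, a 10 pM ligand stays bound for a day or longer. Heating speeds release, but exchange may still lag behind the scan. The complex then denatures at a temperature set by its own kinetic stability, and additional free ligand has little effect. An equilibrium fit accommodates the missing rise at high doses by assigning weaker binding. Accurate unfolding parameters and binding enthalpy cannot repair that mismatch.

The affinity is therefore probably tighter than 300 pM, plausibly tens of picomolar or below, although these melts cannot establish a value or prove that it passes. The titration can be run, but this result should not trigger another synthesis. Keep the compound and determine Kd from association and dissociation rates at pH 7 and the intended imaging temperature, following dissociation for many hours or days with excess competitor to prevent rebinding.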